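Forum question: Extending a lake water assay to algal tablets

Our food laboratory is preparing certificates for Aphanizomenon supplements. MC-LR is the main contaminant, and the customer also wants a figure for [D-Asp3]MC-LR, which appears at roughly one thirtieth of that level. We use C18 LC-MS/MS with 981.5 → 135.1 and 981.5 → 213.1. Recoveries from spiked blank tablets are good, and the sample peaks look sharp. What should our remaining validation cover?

Best answer: Change the quantifier to 981.5 → 539.3 and the qualifier to 375.2 before validating anything else. Together they show where the methyl is missing.

Material rich in MC-LR may also contain dmAdda variants, which are isomers of your analyte lacking an Adda backbone methyl. Some coelute with it and produce both of your present fragments. The sum can look like one sharp peak with an acceptable ion ratio. Your spiked blanks recover well without ever testing this.

Add channels for 553.3, 361.2 and 585.3, each 14 Da from a fragment of your target. If they peak together beneath it, the variants are indicated. Make sure [Dha7]MC-LR is resolved too, since it shares the new quantifier. Without a standard for it, use MC-LR as an approximate retention marker.

Next, take contaminated tablets and calculate three concentrations against your authentic standard, using 539.3, 375.2 and 135.1. Expect the first two to agree. An excess in the third suggests extra isomers, whose typical levels are poorly known.

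Finally, establish quantitation limits on the weaker selective ions, concentrating the extract if needed. Certify any result based only on 135.1 as summed isomers.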